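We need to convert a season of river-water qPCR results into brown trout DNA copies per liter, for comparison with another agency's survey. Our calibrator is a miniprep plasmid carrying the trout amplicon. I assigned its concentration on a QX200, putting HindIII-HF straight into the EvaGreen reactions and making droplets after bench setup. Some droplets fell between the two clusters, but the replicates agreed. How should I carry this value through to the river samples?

Secure the calibrator's value first, because every river estimate scales with it. At bench temperature, HindIII-HF may leave most plasmid supercoiled in that supermix. Supercoiled molecules can amplify poorly, which could explain your intermediate droplets and make the value too low. Replicates would all share the error.

1. Confirm that HindIII cuts the plasmid once, outside the amplicon.
2. Make two 22 µL reactions, each with 1× supermix, 140 ng of plasmid and 5.5 U of enzyme. Give one 15 minutes on the bench and the other 15 minutes at 37 °C.
3. Run both on a gel beside untreated plasmid and plasmid cut in the enzyme's buffer. Look for the fast supercoiled band to shift to full linear length.
4. If only the warm tube shifts, remeasure fresh dilutions with that incubation before droplet generation, including warmed blanks. If neither shifts, digest separately.

There is no established correction factor for the old value. Refit your standard curve with the verified one, then scale copies per reaction by elution volume over template volume and divide by liters filtered.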